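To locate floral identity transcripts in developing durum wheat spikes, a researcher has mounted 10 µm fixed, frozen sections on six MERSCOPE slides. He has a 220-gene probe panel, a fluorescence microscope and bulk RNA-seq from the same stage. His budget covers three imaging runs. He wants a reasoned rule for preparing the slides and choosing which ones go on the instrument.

Each transcript call arises from a fluorescent spot that appears or stays dark across successive images, spelling a barcode. Decoding therefore depends on spots exceeding the background fluorescence.

Visibility in ordinary light depends instead on scattering and refraction. Cell walls cause both and probably outlast protease and detergent. A wheat section can thus stay visible while decoding well, which leads to three rules.

First, because transparency may never come, time must end digestion. After hybridization and embedding, use proteinase K in clearing buffer for one day at 47 °C, followed by buffer alone for one to four days at 37 °C.

Second, because background competes with spots, observe it directly. Before hybridization, take matched 10× DAPI-channel images on either side of a 3–8 hour photobleach in 70% ethanol. Look again on run day, and bleach another 3 hours if necessary.

Third, select by contrast. After successful DAPI and PolyT staining, choose slides with diminished autofluorescence and prominent nuclei.

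The timings are lightly tested, so he should validate his first run against marker locations, blank barcodes and his bulk data.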